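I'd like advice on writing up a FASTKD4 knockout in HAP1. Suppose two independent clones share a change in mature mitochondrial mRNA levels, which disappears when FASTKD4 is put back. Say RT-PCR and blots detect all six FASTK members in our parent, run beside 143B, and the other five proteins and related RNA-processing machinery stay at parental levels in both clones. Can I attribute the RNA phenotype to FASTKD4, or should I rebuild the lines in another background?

The usual approach assigns the phenotype to the one edited gene, and its weakness is that it assumes the rest of the family is present and steady. That assumption fails when the parent already lacks a member, or when a relative's level moves after editing. HAP1 results for FASTKD2 vary between laboratories, with some stocks expressing it and some lacking it, so each group needs to measure its own cells.

The measurements you describe settle both points. Your parent expresses all six members, and the clones lose only FASTKD4, with the related machinery unchanged. The ordinary interpretation therefore applies.

Quantify the transcripts in the parent, both clones and the rescue, using the same normalization across biological replicates. Present the clones separately so that readers can see their agreement, and use the rescue to tie the change to the edited gene. Put the family blots next to those data.

Keep your present lines, and report the RNA phenotype as a consequence of losing FASTKD4.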